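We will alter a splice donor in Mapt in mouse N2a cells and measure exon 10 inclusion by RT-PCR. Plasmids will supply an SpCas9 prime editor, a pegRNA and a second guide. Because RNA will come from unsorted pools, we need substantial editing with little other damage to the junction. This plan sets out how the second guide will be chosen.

Candidates will include edit-matching (PE3b) guides at NAG as well as NGG PAMs. Searching NGG alone would exclude a type that modestly boosts editing with scarcely any indels at no fewer than one mouse cell line site, where silent changes accompany the edit. To test our junction, we will transfect NAG, best NGG and non-targeting guides in triplicate, fixing editor, pegRNA and total guide amount. Edits and indels will be sequenced against untreated background. Splicing will be measured in whichever condition edits most within our preset indel limit, including the non-targeting one.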